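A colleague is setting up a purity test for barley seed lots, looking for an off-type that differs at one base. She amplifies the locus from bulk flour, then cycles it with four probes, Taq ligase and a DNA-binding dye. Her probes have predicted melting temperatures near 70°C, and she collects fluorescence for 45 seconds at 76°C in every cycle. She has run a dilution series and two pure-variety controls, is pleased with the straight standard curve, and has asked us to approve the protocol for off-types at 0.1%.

Cut the fluorescence read to the shortest hold the cycler handles reliably, and measure the limits before approving anything. A hold above the probes' melting temperatures (Tms) looks harmless, but the ligase is still active and appears to join probes that pair briefly with the common allele or each other. Those products amplify and hide rare off-types. Ten spare seconds can raise the detection and quantification limits about threefold while her curve stays straight.

I would revise the protocol as follows.

1. Try reads of 15, 20 and 30 seconds beside the present 45, with ligation at 54°C for about 6 seconds.
2. Shorten one probe on each strand to a Tm of 65–67°C, leaving its neighbour at 69–70°C, since four long probes also raise background. The joined product should melt at least 10°C higher.
3. Run the initial PCR to plateau to equalise input. Treat with exonuclease I and phosphatase, heat-inactivate, dilute 100- to 400-fold, and assemble the ligations cold.
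4. Find on a melt curve the hottest read that leaves the product double-stranded, then test one-degree changes.
5. At each setting, run frequency standards and about 25 pure-variety samples. Fit threshold cycle as Ct = a + b × log10(frequency). From the pure samples' mean Ct, m, and standard deviation, s, calculate 10^((m − k × s − a)/b), with k = 3 for detection and 10 for quantification. Keep the setting with the lowest limits.
6. Test known genomic mixtures. Estimated against true log frequency should have a slope near one and an intercept near zero.

The evidence behind this advice is narrow and the mechanism is inferred, so step 5 must show how much her own assay gains. I would approve it once the relevant limit lies below 0.1%, and require fresh limits after any timing change.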